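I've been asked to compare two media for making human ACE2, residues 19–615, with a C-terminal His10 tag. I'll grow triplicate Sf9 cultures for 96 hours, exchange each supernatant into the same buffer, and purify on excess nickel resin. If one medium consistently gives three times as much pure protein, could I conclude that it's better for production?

The media might affect nickel binding differently, but the buffer exchange deals with that. I also notice an enzyme left for days with a potential substrate, which can turn the form I want into one I can't recover. For that to spoil things, the tag must be vulnerable in this construct.

It is vulnerable in the full ectodomain, 19–740. That zinc carboxypeptidase probably trims its own tag in culture, so good secretion gives poor capture. There I'd use T371W if activity were unnecessary, for about 10 mg/L rather than the 1 mg/L or less obtained with EDTA.

But mine ends at 615, and this shorter form is known to purify with a C-terminal tag. I'll keep the wild type, wash with 20 mM imidazole, elute with 300 mM, and take a consistent threefold advantage as grounds for choosing that medium.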